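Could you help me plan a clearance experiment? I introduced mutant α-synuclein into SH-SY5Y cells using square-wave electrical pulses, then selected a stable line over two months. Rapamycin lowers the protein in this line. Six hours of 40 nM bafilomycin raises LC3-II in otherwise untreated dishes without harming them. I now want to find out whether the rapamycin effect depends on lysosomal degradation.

A conventional inhibitor design will serve you well. Extra validation under current is needed when cells are electrically stimulated while in bafilomycin, since the markers of inhibition can then fade. Your pulses ended two months ago and play no part in this assay.

Set up vehicle, rapamycin, bafilomycin and both drugs, using your piloted exposure. Harvest them together and blot α-synuclein, LC3-II and a loading control in at least three independent repeats. If LC3-II accumulates as expected and bafilomycin blunts the rapamycin-induced decrease, you have evidence that lysosomes contribute.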